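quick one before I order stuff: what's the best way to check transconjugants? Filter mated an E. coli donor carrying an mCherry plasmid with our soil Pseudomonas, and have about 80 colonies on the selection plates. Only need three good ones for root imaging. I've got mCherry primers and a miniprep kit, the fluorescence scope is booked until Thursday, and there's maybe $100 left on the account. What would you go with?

I'd restreak eight colonies, run colony PCR with your mCherry primers, and check the best on the scope on Thursday. You shouldn't need to order anything, assuming you have polymerase. The catch is that the donor also carries mCherry, so a band or red colour only counts once you know it's pure Pseudomonas.

- Pick well-separated colonies resembling your recipient, favouring any pink ones. Pale ones may still be fine, since expression is often weaker than in E. coli.
- Streak to single colonies, ideally twice, on the plasmid antibiotic plus your donor counterselection at 28 to 30 °C. This also dilutes out dead donor cells that would give a band. If the counterselection is doubtful, use minimal agar with citrate as the sole carbon source, which most pseudomonads can use and E. coli can't.
- Suspend a little colony in 50 µL of water, heat at 95 °C for 10 minutes, and use 1 µL in a 25 to 30 cycle PCR. Include the donor and the original recipient as controls. Favour bands about as bright as the donor's, since faint ones may be leftover donor DNA even after restreaking.
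- Confirm the host with an oxidase test if you can borrow a strip. Most Pseudomonas turn purple within about 30 seconds, while E. coli doesn't. If your strain makes pyoverdine, fluorescence on King's B under UV also works.

Skip the miniprep, as yields from Pseudomonas are often poor and it adds little here. For an earlier look at expression, pellet 1 mL of overnight culture and look for pink, or use a plate reader at about 580 nm excitation and 615 nm emission against the parent strain.

On Thursday, keep three that are uniformly bright and grow like the parent, and freeze them in 20% glycerol. If they're strongly PCR positive but dark, check whether the promoter works in Pseudomonas or needs induction. Since your roots probably won't be under selection, also passage the three without antibiotic for two or three days and compare counts with and without it. Heavy plasmid loss would justify switching to a chromosomal mini-Tn7 tag.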